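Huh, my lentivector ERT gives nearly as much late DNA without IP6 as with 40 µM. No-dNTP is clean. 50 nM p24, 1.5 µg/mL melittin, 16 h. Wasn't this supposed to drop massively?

Yes, late DNA should normally drop a lot without IP6 once the particles are properly permeabilized. My first suspect is your 1.5 µg/mL melittin. At 50 nM p24, doses below roughly 2.5 µg/mL can support reverse transcription without making it depend on IP6, possibly because leftover membrane protects the core. Your clean no-dNTP control argues against plasmid carryover, so the synthesis looks real.

These are the possibilities, in the order I'd check them:

- Permeabilization may be incomplete. The threshold is uncertain and may shift with melittin lot and prep, so try 0, 1.5, 2.5, 5, 10 and 20 µg/mL melittin from a fresh aliquot, each with and without IP6. If I'm right, the minus-IP6 signal will fall at higher doses while the plus-IP6 signal holds or rises. Choose a dose where the plus-to-minus ratio plateaus and the plus-IP6 yield stays strong, probably near 10 µg/mL. Use pelleted particles and low-binding tubes, because serum and plastic soak up melittin.

- Your buffer may be standing in for IP6. Millimolar ATP or other nucleotides can partly stabilize capsids, though around 1.65 mM total rNTPs shouldn't remove the IP6 requirement. If you use much more, add a pair without them, lowering magnesium to match, and keep dNTPs around 40 µM each.

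- Your readout may not be demanding enough. Early and intermediate products depend much less on IP6, so check that the primers require second-strand transfer in your particular vector. A short genome may also be more forgiving than full-length HIV-1.

- The plus-IP6 reaction may be underperforming. If both yields are poor and late copies are a tiny fraction of early ones, make fresh, neutralized IP6 and compare 10, 40 and 100 µM.

The quickest first step is to run strong-stop primers on the DNA you already have. A healthy late-to-early ratio in both arms suggests that the cores are protected either way, while a poor ratio in both points to failed rescue. Then do the melittin titration, sampling at 4 and 16 hours in case the endpoint hides a rate difference.

If the gap still won't open, check the packaging plasmid for CA substitutions and compare with a known wild-type prep.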